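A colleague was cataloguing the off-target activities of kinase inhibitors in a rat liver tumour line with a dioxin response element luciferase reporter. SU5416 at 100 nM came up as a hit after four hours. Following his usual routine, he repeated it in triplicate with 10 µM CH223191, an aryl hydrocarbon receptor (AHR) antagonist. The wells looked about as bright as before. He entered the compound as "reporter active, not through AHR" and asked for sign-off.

Withdraw that entry, calibrate the antagonist against SU5416, and decide receptor dependence genetically. SU5416 largely escapes CH223191 in short hepatoma reporter assays, yet it binds AHR and needs it for this response. Bright wells are therefore what you should expect. The hundredfold excess guarantees little, because the antagonist is ligand-selective and 100 nM of such a potent agonist may be saturating.

The repeat should go as follows.

1. Establish a time course and dose-response curve. Keep an early reading, since the SU5416 response can be present at four hours and gone by 24.

2. Titrate CH223191 against a fixed SU5416 dose. Treat parallel wells with 1 nM TCDD, a dioxin that it does inhibit.

3. Titrate SU5416 with and without 10 µM antagonist, including doses below the EC50. Inhibition confined to low doses suggests that high doses outcompete the antagonist. Little shift anywhere, with TCDD inhibited, suggests ligand selectivity. If TCDD escapes too, troubleshoot the assay.

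4. Include vehicle and antagonist-only wells, and calculate retention as (combination − antagonist alone) / (agonist alone − vehicle). Plan on roughly 80 to 100%, treating that as a guess.

5. Replicate for a small difference. For 80% power at 5% significance, each group needs about 16 × (SD / difference)² independent replicates. If the SD equals the difference sought, that means 16. With fewer, report a confidence interval and do not claim zero inhibition.

6. If blockade stays weak, compare AHR-deficient cells with wild-type or receptor-restored cells. Confirm with competitive binding or with cells lacking the partner protein ARNT. This step should decide the catalogue entry.

The evidence for resistance is limited, and reports from other labs are mixed. Steps 2 and 3 will show whether it holds in this rat line. Do not assume that it carries over to long pretreatment, other cell types or animals.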